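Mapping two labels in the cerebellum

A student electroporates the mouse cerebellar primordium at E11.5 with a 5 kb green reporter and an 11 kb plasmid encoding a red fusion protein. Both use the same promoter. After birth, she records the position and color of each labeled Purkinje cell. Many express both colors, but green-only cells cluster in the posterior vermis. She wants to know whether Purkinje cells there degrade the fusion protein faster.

Delivery must be tested before degradation. Embryonic tissue appears to sieve DNA like a gel, letting small, supercoiled plasmids travel farther from the ventricle than large or relaxed ones. In cerebral cortex, the larger plasmid therefore favors later-born, superficial neurons, while the smaller also marks earlier-born, deeper ones. Loss of the larger plasmid by dilution would give the opposite order.

To apply this elsewhere, identify which cells lie nearest the ventricle, then follow their migration. Purkinje cells finish in a monolayer, so unequal delivery shows up as territory. The posterior vermis has a thicker progenitor zone, where more cells could lie beyond the slow plasmid's reach.

The student should lengthen the green plasmid to 11 kb with neutral DNA, check both preparations uncut for comparable supercoiling, and inject equal molar amounts totaling no more than about 4 µg/µL. She should then compare regional green-only fractions within each animal and swap fluorophores to test brightness. These checks matter because the mechanism is inferred from expression. If matching removes the cluster, regional degradation is unnecessary to explain it.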